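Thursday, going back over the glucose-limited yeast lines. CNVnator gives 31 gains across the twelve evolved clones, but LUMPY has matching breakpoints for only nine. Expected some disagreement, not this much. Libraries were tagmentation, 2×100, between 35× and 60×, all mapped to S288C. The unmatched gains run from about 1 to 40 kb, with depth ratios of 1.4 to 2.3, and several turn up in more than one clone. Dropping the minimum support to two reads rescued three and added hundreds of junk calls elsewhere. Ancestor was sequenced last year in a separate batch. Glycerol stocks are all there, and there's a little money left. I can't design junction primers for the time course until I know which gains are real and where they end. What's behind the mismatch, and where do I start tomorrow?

My best bet is that many unmatched gains are real but end in repeats. Yeast amplifications often arise between Ty elements, LTRs or paralogues, where 100 bp reads can't map uniquely, so CNVnator sees the depth while LUMPY has no usable junction. HXT6/HXT7 is the obvious candidate under glucose limitation. Next likeliest are copy number differences between my ancestor and S288C, then tagmentation bias, especially for short calls near 1.4. Recurrence fits all three, so it settles nothing. Lowering support mostly buys noise, so I'll restore the threshold and inspect the three rescued calls by hand.

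Tomorrow I'll start by running the ancestor through the identical pipeline, merging the 22 unmatched calls into distinct loci, and plotting GC-corrected clone/ancestor depth in 500 bp bins. Since the ancestor was a separate batch, I'll also compare the clones with each other. A gain shared with the ancestor is probably pre-existing. A clean step in only some clones is probably evolved, while a gentle bump that tracks GC or library is probably bias. One extra copy of unique sequence should give about 2 in a haploid or 1.5 in a diploid.

Then I'll view the surviving edges in IGV with repeat annotations, soft clips and MAPQ 0 reads showing. Edges in long, near-identical repeats would explain LUMPY's silence. I'll also check its inversion and BND calls, since inverted or relocated copies won't be labelled as duplications.

The money goes first on qPCR or ddPCR of the best loci, using clones and ancestor regrown and extracted together, with two single-copy controls. Whatever remains goes on barcoded nanopore sequencing of the ancestor and two or three clones covering most confirmed gains, aiming for 30 to 50× with reads well beyond a 6 kb Ty.

Missing split reads alone won't rule out a junction assay, since a distinctive join can simply sequence poorly. That happens in human Illumina data, but may not here. If a gain stays unexplained, I'll check on an accurate nanopore consensus whether 100 bp windows across the join differ from the reference, then count error-free Illumina reads crossing it. Distinctive windows with far fewer reads than my supported junctions would suggest poor sequencing.

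I'll design junction primers only where unique sequence brackets a short, new join. For gains bounded by long repeats, I'll follow copy number through the time course by ddPCR, remembering that it gives a population average, and type colonies where I need carrier frequency.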